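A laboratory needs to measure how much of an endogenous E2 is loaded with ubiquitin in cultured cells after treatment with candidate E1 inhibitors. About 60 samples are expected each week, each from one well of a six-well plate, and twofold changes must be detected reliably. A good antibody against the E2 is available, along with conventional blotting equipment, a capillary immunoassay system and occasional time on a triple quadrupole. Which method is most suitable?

The capillary immunoassay, run under non-reducing conditions, is the best fit. It should resolve the roughly 8.5 kDa shift, needs only a few micrograms of lysate, and handles 60 samples in three runs on a 25-capillary instrument. Reporting loaded E2 as a fraction of loaded plus free E2 cancels loading differences.

Preserving the thioester matters most. Wash quickly in cold PBS and lyse in the well with about 100 µL of cold 50 mM MES at pH 4.5 or below, 150 mM NaCl and 0.5% NP-40, or with neutral SDS buffer containing 20 mM N-ethylmaleimide. Check buffer compatibility, omit the kit's DTT and avoid boiling.

First, titrate lysate from about 0.1 to 1 mg/mL to find the linear range for both peaks. Mix untreated and fully inhibited lysates to confirm that twofold changes are measurable, since the antibody may favour one form. Include vehicle, 1 µM TAK-243 for an hour and a DTT-treated sample in each run, and use triplicate wells.

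If the peaks overlap or the antibody performs poorly in capillaries, use non-reducing Bis-Tris gels with fluorescent blotting, which is cheaper but more laborious. The triple quadrupole is least suitable. Without thiols such as DTT, enough thioester can survive digestion to identify the loaded site on abundant, purified E2, but recovery is too uncertain to rely on for measuring endogenous loading from one well.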